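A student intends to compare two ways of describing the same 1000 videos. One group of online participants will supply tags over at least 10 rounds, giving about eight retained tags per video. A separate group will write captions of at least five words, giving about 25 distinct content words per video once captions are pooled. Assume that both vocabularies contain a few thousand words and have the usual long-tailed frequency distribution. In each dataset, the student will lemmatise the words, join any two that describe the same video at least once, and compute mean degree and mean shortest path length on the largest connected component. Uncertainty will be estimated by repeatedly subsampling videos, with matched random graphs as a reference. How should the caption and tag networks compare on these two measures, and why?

Each video links all of its words to one another. Eight tags make 28 pairs, whereas 25 caption words make 300, so captions supply roughly ten times as many pairs to a similarly sized vocabulary. With 3000 words, mean degree could be at most about 19 for tags and 200 for captions. Repeated pairs lower both figures, especially for captions, but leave a large gap. The extra links also create shortcuts, particularly through common words.

Could keeping only the largest component discard much of either vocabulary? A video's words are cut off only if none of them links to the main network. With long-tailed frequencies, almost every set of eight tags includes a common word, which brings its rare companions in with it. Both components should therefore hold nearly all their words.

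The caption network should have a much higher mean degree, by roughly five- to tenfold, and shorter paths, roughly two steps against two and a half to three for tags, mainly because captions supply more words per video.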